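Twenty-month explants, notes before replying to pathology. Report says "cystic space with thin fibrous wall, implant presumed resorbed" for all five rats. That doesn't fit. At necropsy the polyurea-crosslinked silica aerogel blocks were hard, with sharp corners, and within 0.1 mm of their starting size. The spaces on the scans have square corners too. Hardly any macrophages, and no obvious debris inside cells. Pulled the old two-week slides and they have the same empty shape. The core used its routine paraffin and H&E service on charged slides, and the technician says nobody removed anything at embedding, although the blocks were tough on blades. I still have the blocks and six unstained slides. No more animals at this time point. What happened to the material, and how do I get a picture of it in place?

The aerogel most likely washed off early in staining and is still in your blocks. It survives paraffin processing but holds poorly to charged slides, so recut onto egg albumin-coated glass, which can retain it through H&E. Unchanged dimensions, square corners, few macrophages and identical two-week spaces all argue against resorption.

1. Check the paraffin block faces first, then the unstained slides without dewaxing them. Material in the block but absent from the slides means loss at cutting or flotation. If it's on the unstained slides, examine the H&Es with the condenser iris closed to distinguish washed off from colorless.
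2. Before any more cutting, photograph the block faces under a stereomicroscope, which may give you the picture already. Micro-CT is another nondestructive option, though contrast against wax may be modest.
3. Confirm that albumin works on the two-week blocks first, using a fresh blade, 5 µm sections, overnight flat drying and gentle hand staining. Cut spares, and inspect before dewaxing and after coverslipping. If sections break up, try 7 to 10 µm and tape transfer.
4. If it still crumbles, have one block re-embedded in resin for ground sections, after testing the solvents on spare aerogel. Low-vacuum SEM with silicon mapping of a block face could confirm its identity.

Meanwhile, send pathology the necropsy measurements, ask that nobody decalcify the blocks or recut them onto routine slides, and request an amendment to "implant space with thin fibrous capsule, material not seen in section, consistent with preparation artifact." Have the interface reassessed on the recuts, since detaching aerogel can take adherent cells with it.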